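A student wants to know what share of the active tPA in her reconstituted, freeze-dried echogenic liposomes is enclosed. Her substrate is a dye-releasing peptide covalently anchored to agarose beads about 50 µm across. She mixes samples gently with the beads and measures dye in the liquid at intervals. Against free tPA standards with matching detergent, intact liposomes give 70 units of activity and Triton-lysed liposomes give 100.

**1. When does comparing intact and lysed activity undercount enclosed tPA?**

It undercounts when small, dissolved substrates reach enzyme inside intact liposomes. One then measures the activity that survives excess PAI-1.

**2. Does that apply here?**

No. Her peptide is anchored to beads far larger than the liposomes, so only external enzyme can cleave it.

**3. What should she report?**

The usual calculation holds, giving 100 × (100 − 70)/100 = 30% enclosed. Findings on membrane tightness vary between labs, so she should confirm that the intact rate stays steady during mixing.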